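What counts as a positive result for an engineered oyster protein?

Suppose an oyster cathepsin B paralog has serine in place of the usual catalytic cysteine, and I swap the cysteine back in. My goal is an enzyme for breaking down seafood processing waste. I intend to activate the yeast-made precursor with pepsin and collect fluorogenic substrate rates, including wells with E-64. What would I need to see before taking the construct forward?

The customary test counts only activity that E-64 eliminates, and it can fail for a revived paralog. The known example is fluke TrCB1.6, whose cysteine-restored form is an unstable but real protease that retains about a third of its activity at 100 µM E-64. Whether yours shares that resistance is open, so let the serine parent be your benchmark.

Start by activating parent and mutant side by side, with a third reaction containing only pepsin. The conditions are pH 4, room temperature and immobilized pepsin at 1 U per 3.3 µg protein. Quench timed samples with 10 µM pepstatin A and choose the most active time. Include several points in the first five minutes, which is when the fluke enzyme peaks. Also check for loss on standing, and try immediate assay if you find it.

For the activity comparison, combine 70 nM enzyme, 2 mM DTT and 25 µM Z-Phe-Arg-AMC. Read for 30 minutes in buffers bracketing pH 6.

Next, characterize inhibition. Expose 30 nM enzyme to E-64 concentrations spanning 0.01 to 100 µM for 15 minutes before adding substrate. Give vehicle wells the same wait, since an enzyme that is decaying otherwise looks inhibited. Complete inhibition with an inactive parent satisfies the ordinary test.

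Should a fraction persist, preincubate both proteins with E-64 plus iodoacetamide in excess over DTT. Separately, use E-64 plus a cocktail against serine, metallo and aspartic proteases, after showing that the cocktail leaves an active cathepsin B working. A further drop with iodoacetamide but not the cocktail points to a resistant cysteine enzyme. Inhibition by the cocktail, no response to either treatment, or activity in the parent calls for a fresh purification.

Take the construct forward when it cleaves substrate and the parent and mock do not, whether its E-64 inhibition is complete or partial.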